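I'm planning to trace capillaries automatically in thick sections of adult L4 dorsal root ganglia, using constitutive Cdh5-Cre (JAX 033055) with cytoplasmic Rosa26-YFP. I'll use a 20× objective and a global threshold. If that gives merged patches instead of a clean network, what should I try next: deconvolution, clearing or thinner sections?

All three assume that everything bright is your target. A marker taken into a new tissue can label other cells quite faithfully, and sharper optics won't remove them. CD14, for example, serves as a monocyte marker in blood, yet also appears on some true T cells in human liver.

Your patches would most likely be neurons, and tracing them would exaggerate the network. This driver recombines in nearly all dorsal root and nodose sensory neurons, though not sympathetic stellate ones, probably because Cdh5 switches on briefly during their development.

So try staining next. Label sections from several untreated adults for NeuN and CD31, include a reporter-negative littermate, and count the YFP-positive neurons. Then trace only CD31-positive tubes, since filtering out round shapes will probably leave fluorescent axons behind. If you need a genetic label, use Tie2-Cre (JAX 008863), which spares these neurons, although it marks blood lineages too.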